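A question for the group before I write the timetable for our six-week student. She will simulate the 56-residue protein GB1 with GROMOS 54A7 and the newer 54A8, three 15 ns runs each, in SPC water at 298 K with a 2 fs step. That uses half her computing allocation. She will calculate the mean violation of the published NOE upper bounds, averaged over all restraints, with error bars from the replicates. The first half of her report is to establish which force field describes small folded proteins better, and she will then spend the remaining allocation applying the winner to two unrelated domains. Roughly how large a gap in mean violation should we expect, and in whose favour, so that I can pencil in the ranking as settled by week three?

Both sets of runs will presumably start from the same experimental structure, so any gap has to develop during the simulations. What would drive it? The changes in 54A8 mainly concern nonbonded parameters of charged groups, with the backbone torsions inherited from 54A7. GB1 has plenty of charged residues, but they lie mostly on the surface. Their hydration and salt bridges may change, yet such a stable fold will probably stay near its starting structure for 15 ns at 298 K under either. SPC is the intended water model, and 2 fs is routine with constrained bonds, so neither worries me.

The trajectories then become proton distances. NOE restraints mostly describe the backbone and packed core, with few reporting on mobile charged tips. Inverse-power averaging lets occasional close approaches satisfy a bound, and every satisfied bound scores zero, however much the distance has changed. Averaging over all restraints then dilutes the few remaining differences among hundreds of zeros and shared violations. Very little of what distinguishes these force fields is likely to reach her final number.

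As a typical scale, I'd assume mean violations of around 0.01 nm or less, with a gap of perhaps 0.001 nm. One trapped rotamer or loop excursion could shift a replicate by a similar amount, and three runs estimate that scatter poorly. Could longer runs rescue the ranking? They would consume the remaining allocation without making the score more sensitive. Even a resolved difference would describe GB1 alone, which is thin support for a verdict on small folded proteins.

So I expect a gap near zero, within replicate scatter, with no predictable winner. I'm fairly confident of the tie, though much less so of the numerical scale. I won't pencil in a settled ranking for week three. I'll make the first half a test of whether the two are distinguishable on GB1, and spend the remaining allocation running both on one unrelated domain.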